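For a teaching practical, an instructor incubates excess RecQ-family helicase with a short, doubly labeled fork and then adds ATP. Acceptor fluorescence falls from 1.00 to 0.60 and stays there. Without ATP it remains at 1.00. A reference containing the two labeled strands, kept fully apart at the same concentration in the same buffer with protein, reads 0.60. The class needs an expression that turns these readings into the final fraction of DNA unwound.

Let F be the fraction of forks opened. Each molecule contributes either the paired signal, Sp, or the separated signal, Ss. Fluorescence adds, so

S = (1 − F)·Sp + F·Ss.

Rearranging gives

F = (Sp − S)/(Sp − Ss).

Ss need not be zero, because direct acceptor excitation and donor bleed-through persist after separation.

When F settles well below one in a reaction started with ATP, the sequence of additions may be holding it down. One would then compare a reaction in which enzyme is preincubated with ATP and magnesium and started with DNA, before blaming reannealing or a weak helicase.

Here the endpoint equals the separated-strand reference:

F = (1.00 − 0.60)/(1.00 − 0.60) = 1.

There is no missing amplitude to explain. The class should use the standard normalization, keep the protocol, and report complete unwinding within measurement error. The report should identify the fork and specify an ATP start under multiple-turnover conditions, since full conversion does not imply that one binding event was enough.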